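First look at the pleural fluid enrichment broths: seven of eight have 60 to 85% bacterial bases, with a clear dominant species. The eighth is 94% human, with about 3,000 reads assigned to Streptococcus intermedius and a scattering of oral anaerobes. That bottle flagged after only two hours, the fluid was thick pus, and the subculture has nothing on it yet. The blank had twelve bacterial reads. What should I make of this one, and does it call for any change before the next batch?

This is probably a real Streptococcus intermedius and anaerobe empyema, a classic combination, and the blank argues against reagent contamination. The two-hour flag probably came from white cell metabolism, so you sequenced essentially unenriched pus. Prior antibiotics or slow growth could explain the bare plates.

- Confirm that reads map across the genome, and that no batchmate had abundant S. intermedius.
- Gram stain, reincubate the bottle, and hold CO2 and anaerobic plates for five to seven days.
- Tell the clinicians provisionally now, including the anaerobes. If nothing grows, confirm by 16S PCR on the original fluid.

The method needs no general change. For purulent bottles flagging within a few hours, keep an aliquot and resample after overnight incubation, or add host depletion, which can also remove DNA from dead bacteria.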